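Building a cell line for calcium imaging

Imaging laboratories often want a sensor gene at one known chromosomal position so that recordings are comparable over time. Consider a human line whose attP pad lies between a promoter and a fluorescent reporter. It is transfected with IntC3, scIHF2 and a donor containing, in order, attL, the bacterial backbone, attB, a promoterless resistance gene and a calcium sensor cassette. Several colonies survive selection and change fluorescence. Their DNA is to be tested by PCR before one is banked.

Draw the expected locus with the donor opened at attL and all of the plasmid retained. IntC3 favors this reaction over the natural attP × attB pairing, and the donor should not be assumed to shed its backbone beforehand. A screen built on either familiar expectation can miss the targeted colonies. Since POP′ × BOP′ returns POP′ and BOP′, the map reads:

flank – promoter – attP – backbone – attB – resistance gene – sensor – attL – reporter – flank.

Next, reconsider the selection. The backbone separates the resistance gene from its intended promoter, so an independently driven marker is worth including. Survival and color say nothing certain about the route, and perhaps only a third of colonies passing both tests will prove targeted.

Then draw the competing products and screen for all of them together. The attL product gives promoter-to-backbone and sensor-to-reporter bands. Whole-plasmid entry through attB gives promoter-to-resistance-gene and backbone-to-reporter bands. A backbone-free circle gives promoter-to-resistance-gene and sensor-to-reporter bands. Both ends must therefore be examined.

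Subclone each positive colony and sequence its two junctions. Verify the internal arrangement by PCR, and determine copy number by Southern blotting with a fragment that extends into the neighboring chromosome.

If the design depends on entry through attB, rebuild the donor without attL. If the banked line must lack bacterial sequence, provide for a separate Cre or Flp excision and confirm the deletion.

Support for the preference is confined to selected cells in a narrow setting, and its cause is unknown. Check it again with any new locus, integrase variant or cofactor condition. If all n of your independent clones use one route, the one-sided 95% lower bound on its frequency among recovered clones is 0.05^(1/n).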